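A protein biochemist naturally assumes that the strongest extraction gives the truest blot. For proteins that cross the membrane repeatedly, however, warm SDS detergent can turn most of the monomer into an aggregate that resembles a natural modified form. A method picked for yield can change what it recovers.

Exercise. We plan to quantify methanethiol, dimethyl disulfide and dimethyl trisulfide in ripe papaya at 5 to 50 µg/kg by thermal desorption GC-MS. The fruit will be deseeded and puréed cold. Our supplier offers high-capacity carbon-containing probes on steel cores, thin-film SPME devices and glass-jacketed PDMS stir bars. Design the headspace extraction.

Solution. With a fragile target, capacity is of little use if collection converts it into something else on the list. Methanethiol stands where the monomer did, and polysulfides where the aggregate did. The steel may be the damaging agent, although oxidation there is only a hypothesis. Papaya could falsely appear to contain polysulfides alone.

Steel-cored probes can fail to register methanethiol even with carbon present. Suspend one film and one bar over 3 g of purée and internal standard in a sealed 20 mL vial. Extract without stirring for 150 minutes at 40 °C, and desorb both together. Because other laboratories report mixed outcomes, verify the choice with methanethiol alone at 10 µg/kg, which should raise the thiol peak and leave the others unchanged.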